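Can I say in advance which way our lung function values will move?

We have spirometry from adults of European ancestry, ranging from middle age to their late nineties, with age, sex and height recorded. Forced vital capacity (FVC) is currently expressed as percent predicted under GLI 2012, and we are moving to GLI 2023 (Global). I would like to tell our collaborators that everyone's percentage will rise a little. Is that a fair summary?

Best answer: The ancestry mix behind GLI 2023 changes with age. Each group received one weight per sex, leaving Europeans dominant among the oldest. The refitted curve apparently absorbed that shift, and the older equations do not bound it. At average height, its predicted FVC exceeds even the 2012 European value after about 78 in women and 91 in men, so percent predicted falls there.

Calculate both predictions for everyone, then multiply each old percentage by old prediction / new prediction. Tell your collaborators the direction separately by age and sex.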